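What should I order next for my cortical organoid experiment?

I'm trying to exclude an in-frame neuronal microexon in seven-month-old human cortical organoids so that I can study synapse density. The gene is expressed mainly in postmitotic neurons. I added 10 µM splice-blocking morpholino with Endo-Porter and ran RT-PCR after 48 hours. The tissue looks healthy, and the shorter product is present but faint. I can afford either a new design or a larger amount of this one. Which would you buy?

The usual move is to raise the concentration until the 48-hour gel looks convincing, and redesign if it never does. That assumes the effect peaks early, as it often does in monolayers. If yours builds slowly, you will end up damaging the tissue or abandoning a working oligo.

In mature retinal organoids, a single low dose can take four weeks to reach about a third skipped, and weekly dosing can get past half. Slow entry and persistence in nondividing cells might explain this, though that is untested. The evidence is slim and may not transfer to cortex, so buy enough of your current oligo to check as follows.

1. If you can obtain both acceptor and donor designs, rank them in a brief concentration series. Use high concentrations only for ranking.

2. Let toxicity set the working level. Begin around 10 µM and assay lactate dehydrogenase release. In retinal tissue, expect trouble from about 25 µM.

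3. Most importantly, run single-dose and weekly-dose groups for at least four weeks, sampling each week. Give each group control oligo counterparts of the same age, because inclusion shifts with development. Note every medium change, as it removes available oligo.

4. Plot 100 × skipped / (skipped + full-length) against time. A curve that ends on its highest value has not revealed its peak. If it is rising but too low, continue culturing or dosing before increasing the concentration.

5. Verify with qPCR for the included form. Its percentage drop should approximate the gel value if inclusion began near 100% and total transcript is unchanged. Check total RNA for the gene and its protein as well.

6. Count synapses late, once skipping is substantial. Include a knockdown of every isoform, because an in-frame deletion can also deplete the protein.

Don't assume the same timing for dividing progenitors, other chemistries or delivery methods, or products subject to nonsense-mediated decay.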